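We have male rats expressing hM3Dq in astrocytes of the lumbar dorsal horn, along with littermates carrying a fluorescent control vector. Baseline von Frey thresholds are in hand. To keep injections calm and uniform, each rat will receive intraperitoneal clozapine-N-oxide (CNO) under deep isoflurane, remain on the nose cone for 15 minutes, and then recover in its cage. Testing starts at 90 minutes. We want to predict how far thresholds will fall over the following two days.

Start from what produces a lowered threshold. CNO activates astrocytic Gq signaling, but the direction of the resulting synaptic change appears to depend on concurrent Aβ input from touch and movement. With that input, nociceptive synapses strengthen. Without it, they weaken.

A rat lying untouched under isoflurane supplies little such input during the first minutes, and waking later does not appear to make up for it. The prediction for this plan is therefore thresholds near baseline, at 90 minutes and on the following days. Weaker synapses alone do not justify predicting analgesia.

Now write each rat's change as Δ = threshold after dosing − baseline. This contains the astrocyte effect plus the effects of handling, anesthetic and CNO itself. Control-vector rats share the latter, so:

E = mean Δ(hM3Dq) − mean Δ(control vector).

Subtraction removes shared effects, but it cannot recover sensitization that was never induced. E must therefore be measured under conditions that allow induction:

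1. Habituate the rats, inject 3 mg/kg CNO intraperitoneally while they are awake, and release them at once.
2. Handle all rats alike and record their activity for at least 15 minutes.
3. If you retain anesthetized dosing, run it alongside awake dosing, with both vectors in each condition. Use a preimplanted cannula to minimize touch under anesthesia.
4. Test at about 1.5, 4.5, 24 and 48 hours.
5. Calculate D = E(awake) − E(anesthetized) at each time, sizing groups from pilot variability.

Expect E(awake) to be negative and to fade by about two days, with E(anesthetized) near zero. Before interpreting a null, confirm receptor expression and hypersensitivity in the awake group.

The evidence is limited, and the sensory explanation rests mainly on recordings. D tells you whether dosing condition matters in your rats, but it cannot separate lost input from a direct action of the anesthetic.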